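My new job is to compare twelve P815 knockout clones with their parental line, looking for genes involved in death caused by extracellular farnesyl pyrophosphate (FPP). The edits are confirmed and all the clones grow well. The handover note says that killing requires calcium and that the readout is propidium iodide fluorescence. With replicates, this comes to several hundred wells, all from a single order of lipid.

What decides whether the lipid lasts? Mostly it is the dose per well. In ordinary calcium-containing Tyrode's, where FPP can precipitate, I would have to allow 30–60 µg/mL. If the cells sit with FPP in saline before seeing calcium, about 9–12 should give a detectable response.

So every clone gets two calcium-free PBS washes and goes into 0.9% NaCl with dye, at 100,000 cells per 80 µL. After reading baseline, I add 20 µL of 5× FPP in saline. Ten minutes later I mix in 2 µL of 100 mM CaCl₂ to reach 2 mM, then track fold change for an hour. I must keep that interval identical, or my pipetting could masquerade as a phenotype.

First I'll titrate the parental line in small increments and choose the lowest reliable dose. Each clone also needs lipid and calcium tested separately. I can't be certain that order explains the economy, because the buffers differ in other ways, so I'll try both orders in saline on the parental cells.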